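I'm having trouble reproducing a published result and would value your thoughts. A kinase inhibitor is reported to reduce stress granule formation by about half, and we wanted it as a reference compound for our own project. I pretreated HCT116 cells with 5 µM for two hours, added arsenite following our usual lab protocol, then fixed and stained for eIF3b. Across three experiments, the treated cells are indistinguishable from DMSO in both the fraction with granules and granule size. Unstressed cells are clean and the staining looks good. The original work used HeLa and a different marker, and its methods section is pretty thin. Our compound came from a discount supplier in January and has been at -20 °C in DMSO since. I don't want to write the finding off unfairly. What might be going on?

My best bet is that your arsenite dose is masking the effect. The common 500 µM for 30 to 60 minutes saturates the response, so a partial inhibitor can look inactive. I'd work through these possibilities in order:

1. The stress is too strong. Try 50, 100, 200 and 500 µM arsenite for 30 and 60 minutes, then test the compound where about half to two thirds of control cells have granules.
2. The kinase isn't being inhibited. Blot for a known substrate phosphorylation at 1, 5 and 20 µM, and keep the compound present during stress. If the signal doesn't fall, buy a fresh lot from an established supplier.
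3. The effect depends on the cell line. HCT116 may rely less on this kinase, so run HeLa alongside.
4. The markers behave differently. Co-stain for eIF3b and their marker, since the compound could alter recruitment of one protein without preventing assembly.

The quickest discriminator is one plate with both lines, the arsenite titration and both markers, plus the substrate blot. Ask the authors for their exact dose, timing and scoring threshold too.

If the kinase is inhibited and HeLa still shows nothing under their conditions, you've made a fair attempt. For a reference compound, cycloheximide at 50 to 100 µg/mL, added before and during arsenite, reliably suppresses granules.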